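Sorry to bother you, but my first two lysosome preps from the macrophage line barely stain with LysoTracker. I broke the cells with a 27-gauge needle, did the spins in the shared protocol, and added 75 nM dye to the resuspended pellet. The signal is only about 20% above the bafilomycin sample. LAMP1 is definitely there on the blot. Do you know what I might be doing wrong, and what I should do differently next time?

Most likely your lysosomes just need ATP. Once isolated, they gradually lose their acidity unless the proton pump has fuel, and LAMP1 only shows that their membranes are present. Try 20 mM HEPES at pH 7.2 with 125 mM KCl, 2 mM ATP and 3 mM MgCl2, since chloride also helps acidification. Give them 10 to 15 minutes at 37 °C with the dye, and preincubate the control with 100 nM bafilomycin.

The next possibility is damage during preparation. Use cold 250 mM sucrose buffer, stop the needle passes when about 70 to 80% of cells take up trypan blue, resuspend gently, and assay the same day without freezing. Check that the shared protocol has no detergent.

Background could also be hiding the signal if you read in a plate or cuvette, because free dye fluoresces too. Pellet the organelles after staining and read them promptly in fresh buffer, or look under a microscope.

Next time, split one prep into no ATP, ATP, and ATP plus bafilomycin, and stain some intact cells to check the dye. If ATP doesn't help, measure hexosaminidase activity with and without 0.1% Triton. A severalfold increase means the lysosomes are mostly sealed, while little change means you need gentler lysis. If they are sealed but still dim, acridine orange quenching usually works better in suspension.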